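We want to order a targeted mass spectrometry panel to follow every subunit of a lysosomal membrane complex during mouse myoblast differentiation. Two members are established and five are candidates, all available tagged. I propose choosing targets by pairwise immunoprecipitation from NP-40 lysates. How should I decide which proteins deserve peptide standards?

Most people would shortlist proteins that precipitate each other. That loses genuine members of the ER membrane protein complex in insect-stage *Trypanosoma brucei*, where often just one direction works. The same behavior would leave your panel incomplete. Not every lab sees it, so try your established pair both ways alongside a native gel, which preserves complexes.

Then compare the candidates' native migration with theirs, using mild extracts and untagged controls. Where a band is lacking, titrate the detergent downward before dropping the target. Order standards for proteins showing consistent co-migration and specific co-precipitation either way.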